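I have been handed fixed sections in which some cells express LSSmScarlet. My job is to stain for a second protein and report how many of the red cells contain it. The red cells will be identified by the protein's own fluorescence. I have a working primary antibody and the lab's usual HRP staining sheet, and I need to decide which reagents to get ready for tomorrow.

I should use a far-red fluorophore-conjugated secondary and leave out the hydrogen peroxide block. Our HRP routine begins with that block, and even 0.3% for 15 minutes at room temperature can extinguish LSSmScarlet completely. Picking the bottom of the usual range could therefore still leave me with no red cells to score. Without HRP detection, endogenous peroxidase needs no blocking anyway. I will wash, block in serum, and apply the two antibodies, imaging one section before and after at identical settings to confirm that the faint cells remain.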